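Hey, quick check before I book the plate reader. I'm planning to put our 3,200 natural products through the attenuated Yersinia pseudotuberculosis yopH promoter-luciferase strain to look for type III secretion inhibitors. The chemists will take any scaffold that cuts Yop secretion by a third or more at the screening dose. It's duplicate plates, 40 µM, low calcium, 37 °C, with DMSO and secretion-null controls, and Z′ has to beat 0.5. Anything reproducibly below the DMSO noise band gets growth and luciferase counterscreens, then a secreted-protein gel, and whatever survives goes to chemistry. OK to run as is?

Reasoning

The usual logic is sound for strong inhibitors. In low calcium at 37 °C, secretion exports the negative regulator LcrQ and yop transcription rises, so blocking secretion dims the reporter. Toxic compounds and luciferase inhibitors will dim it too, especially at 40 µM, but your counterscreens and gel deal with those. False positives don't worry me much.

What about a compound that cuts secretion by a third and leaves the light looking normal? The promoter reports secretion through a feedback loop, and nothing requires that response to be proportional. Bacteria secreting at two thirds of the normal rate may still export enough LcrQ to keep yopH almost fully on. Your secretion-null control only shows what happens when export stops altogether, so it could give an excellent Z′ while the assay misses the modest inhibitors your chemists want.

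Even a proportional response leaves little room. At a Z′ of 0.5 with equally noisy controls, three standard deviations of DMSO span a quarter of the assay window, and they approach half if the bright wells carry most of the noise. A one-third reduction sits right around that boundary, so any buffering by the feedback loop would hide it. Duplicates won't fix a flat response, and the gel can't rescue compounds that never reach it.

I don't know the shape of your strain's response, but I think missing qualifying compounds is a substantial risk, so I wouldn't run the library yet. First titrate secretion with a known inhibitor, measuring luminescence and secreted Yops from the same cultures under screening conditions. If a one-third drop on the gel reliably falls below the DMSO band, go ahead as written. If it doesn't, make the primary screen a direct secretion readout, such as a supernatant Yop ELISA.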